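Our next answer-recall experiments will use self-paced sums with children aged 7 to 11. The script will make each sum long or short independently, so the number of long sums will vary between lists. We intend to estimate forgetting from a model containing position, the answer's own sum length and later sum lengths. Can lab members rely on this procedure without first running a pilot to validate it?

Yes. Poorer recall of long-sum answers is established for this age and task, and the procedure separates it from the effect of later sums. No validation pilot is needed.

1. Keep the length draws independent. Forcing a fixed mix would tend to give the easier, short-sum answers the longer delays, which can mask forgetting.
2. Score against each child's stated answer. This keeps calculation errors apart from memory errors.
3. During analysis, tabulate the share of long-sum answers at each delay within each position. The shares should be similar, and the model adjusts for chance differences.
4. Fit all three predictors together. This works whether the cost comes from competing subtotals or weak encoding, so you need not settle that question.
5. Read the cost directly from the own-length term. Deleting that term should barely alter the forgetting estimate in this design, even when the cost is real, so deletion is no test of it.
6. Report the later-length term as forgetting, with the own-length cost beside it.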